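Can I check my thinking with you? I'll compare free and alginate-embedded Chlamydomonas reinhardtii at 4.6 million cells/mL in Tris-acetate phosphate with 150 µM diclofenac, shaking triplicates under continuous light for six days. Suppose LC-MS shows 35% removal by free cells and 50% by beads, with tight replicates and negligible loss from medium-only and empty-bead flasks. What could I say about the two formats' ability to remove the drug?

Let's start with what LC-MS sees, which is parent diclofenac remaining in the liquid. If the algae contributed nothing, we could still lose drug through photolysis or uptake into alginate. But those losses would appear in the medium-only and empty-bead flasks, and both are negligible. The clear flasks also receive at least as much light as the green ones, so direct photolysis is well covered.

Could the dose be impairing the cells? We have about 44 mg/L, which may slow growth somewhat, but is unlikely to disable a dense, acetate-fed culture. Both formats face the same starting dose, so stress would limit extrapolation to other concentrations without invalidating this comparison. If beads protect the cells, that is part of their practical advantage.

We might also ask whether the drug is simply held by the biomass. Removal amounts to roughly 16 and 22 mg/L. Assuming roughly 1 g/L of dry algae, the cells would have to hold around 2% of their weight as diclofenac. That is a lot for an anion meeting negatively charged cell surfaces, so transformation probably contributes. Either route counts as removal from the medium.

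We can therefore say that both formats remove diclofenac in an algae-dependent way, and that, from the same inoculum per flask, beads remove more over six days: about 75 versus 53 µM, or 1.4 times as much. Claiming higher activity per cell would additionally need biomass measurements, and claiming degradation would need cell extracts and product analysis.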